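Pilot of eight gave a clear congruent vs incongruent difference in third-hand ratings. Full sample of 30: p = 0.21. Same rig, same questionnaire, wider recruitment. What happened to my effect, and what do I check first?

Most likely the pilot overestimated the effect. With eight people, only a large difference looks clear, and promising pilots are the ones that get followed up. Pilots also tend to use colleagues who know what should happen, which matters for ratings. The effect may still be there: if that p comes from a two-sided paired test, your standardised difference is about 0.23, with a 95% interval of roughly −0.14 to 0.6, assuming it is in the predicted direction.

First, confirm the condition labels and scoring against a few raw records, because that is quick and a handful of swapped labels can erase a difference. Then plot each person's congruent and incongruent ratings joined by a line, with the pilot alongside. If the pilot eight are among the 30, look at the other 22 separately.

Small differences throughout point to an optimistic pilot. Low ratings in both conditions suggest that the illusion isn't being induced, through more non-responders or poorer delivery, so check hand placement, stroke timing and duration, and allow 60 to 90 seconds of stroking. High ratings in both suggest that newcomers misread the items or that the incongruent condition is too mild, so ask a few what they meant, add a practice trial and strengthen the mismatch. If incongruent means a wrong-sided hand beside the visible real one, also look at the ownership items alone as an exploratory check, since ratings of touch on both hands may stay high and dilute a pooled score. A drop tied to a date or an experimenter suggests procedural drift, which you can check by filming a session. Look at condition order too, since naive participants have no reference for their first rating.

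If the cause remains unclear, retest a few pilot participants alongside a few newcomers with the same experimenter. If only the pilot group shows the effect, recruitment or expectation is the better explanation.

Should everything check out, report the estimate and interval without dropping non-responders or adding people until it turns significant. For the next study, average two or three trials per condition and power for the smallest effect you care about. For 80% power, 0.4 needs about 52 people and 0.3 about 90.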